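A metabolic engineer would naturally assume that a bigger peak at taxadiene's retention time means more taxadiene. But I read that in Nicotiana benthamiana, the booster enzyme HMGR raises a native compound with almost the same retention and the same main ions. The apparent gain can be wholly false.

Spectroscopists have similar trouble in mouse lumbar spinal cord. The resonance they would call myo-inositol in brain is probably mostly glycine there, so its rise can be mistaken for a glial reaction. Each assignment uses a coordinate that two substances share, and fails when the sample changes.

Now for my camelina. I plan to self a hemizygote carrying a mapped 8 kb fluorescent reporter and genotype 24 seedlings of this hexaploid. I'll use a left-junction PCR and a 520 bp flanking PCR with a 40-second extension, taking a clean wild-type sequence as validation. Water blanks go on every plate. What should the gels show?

On paper, about six seedlings give only the junction band. But 520 bp is my retention time, and the corresponding loci in the other two subgenomes could share it, as glycine shares myo-inositol's position. My sample changes too. Wild type offers a perfect template that can outcompete those homeologs, whereas a homozygote's targets are both too long for my extension. I could therefore see two bands in every carrier, with spotless blanks, and call them all hemizygous.

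Unlike the chromatographer, I can't fix this with better separation, since the lengths may be identical. I need the sequence of the "wild-type" band from each two-band seedling, so I'll first check that the amplicon includes bases distinguishing all three subgenomes. Homeolog sequence will mean a probable homozygote and new primers with more selective 3' ends. If I find only target sequence and no homozygote among roughly eighteen carriers, I'll suspect the insertion is abnormal, test its right junction too, and move to another line.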